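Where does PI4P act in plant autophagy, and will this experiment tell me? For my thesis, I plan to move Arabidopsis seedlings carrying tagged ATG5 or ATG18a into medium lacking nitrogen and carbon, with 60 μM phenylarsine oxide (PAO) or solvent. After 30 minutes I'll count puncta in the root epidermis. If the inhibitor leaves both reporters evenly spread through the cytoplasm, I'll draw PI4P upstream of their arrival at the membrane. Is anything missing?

You need to measure membrane association directly before drawing that arrow. Under these conditions, both reporters form far fewer puncta and look cytosolic, but some of each remains in the crude membrane pellet. ATG5 actually builds up there with no change in its total amount. Images alone could therefore point you to the wrong step.

The essential addition is fractionation of roots treated just like those you image.

1. Prepare starved and unstarved seedlings, each with PAO and with solvent, and harvest the roots at 30 minutes.
2. Lyse them and clear each lysate twice at 1,600 × g for 15 minutes.
3. Save some lysate, divide the rest in two and add Triton X-100 to 1% in one half.
4. Spin both halves at 137,000 × g for 20 minutes.
5. Blot lysate, supernatant and pellet for your reporters, with PIP2;7 marking membranes and UGPase marking soluble protein. Confirm that Triton releases PIP2;7.
6. Assess ATG8 lipidation separately by running detergent-free pellets on a 13% gel with 6 M urea, including an atg5 null to identify the lipidated band. Keep to 30 minutes, because degradation weakens that band by 3 hours in uninhibited wild type. Expect PAO to reduce it.

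The controls matter because pelleting has several possible causes. The proteins might occupy stalled precursors too small to see, or thiol-reactive PAO might make them clump or stick to unrelated membranes. A signal that survives detergent, or is equally strong without starvation, is no evidence of recruitment. One that needs starvation and is released by detergent supports association with an unidentified membrane.

Claim impaired recruitment or retention only if puncta and pellet signal drop together at a steady total level. Where they disagree, present both with the lipidation result and leave the arrow out of your thesis model.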